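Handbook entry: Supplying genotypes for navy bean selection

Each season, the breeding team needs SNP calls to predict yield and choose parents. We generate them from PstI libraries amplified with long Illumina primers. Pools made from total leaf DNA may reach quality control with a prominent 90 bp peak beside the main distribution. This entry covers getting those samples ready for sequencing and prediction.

1. Treat the peak as probably mitochondrial. It resembles primer dimer but apparently arises from partial primer matches, and it competes with marker fragments before any cleanup.
2. Suspend ground leaf in buffered 0.5% Triton X-100 to release organelle DNA. Extract from nuclei pelleted at 200 g for 10 minutes.
3. Rebuild the libraries using two-step 95°C/72°C PCR, because hotter annealing destabilizes partial matches.
4. Verify that the peak has diminished, since the mechanism is inferred. Only then gel-select 200 to 500 bp, which would otherwise mask failure.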